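# Match starting density when reaggregating enteric neural cells

When enteric neural cells sorted from embryonic quail midgut are rotated for 18 hours in 100 µl of medium with 2% serum, dense suspensions give smaller and much more numerous aggregates. The diameter of round, well-defined aggregates is roughly constant from 0.17 to 0.5 million cells/ml, smaller at 0.67 million and smaller still at 1.0 million. Adding cells to get bigger aggregates therefore wastes them, and unequal densities can create a size difference that looks like a treatment effect.

1. Start every condition at about 0.3 million cells/ml, where modest counting errors have little effect on diameter.

2. Match incubation time, rotation speed and cell composition. Diameter keeps increasing up to at least 48 hours, is slightly larger at 150 rpm than at 0–75 rpm, and is larger in NCAM-high than in NCAM-low fractions.

3. If density is your variable, plan your imaging for many small aggregates at 0.67–1.0 million cells/ml. Their number probably rises more than proportionally with cell input, but that assumes similar incorporation and packing, so count them directly.

One possible, untested explanation is that dense suspensions start many clusters at once, which use up the free cells and then fuse poorly. Formed aggregates do capture few new cells, although they still enlarge gradually. Alternatively, crowding may deplete or acidify the medium, reducing survival or adhesion. Matching density at 0.3 million cells/ml works either way.

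To work at higher density or in another system, split one preparation into triplicate tubes at 0.3 million cells/ml and your highest planned density. At your planned endpoint, add a live/dead stain and image each whole sample. Count and size compact aggregates, tallying loose clusters and free cells separately. If size, viability and the unincorporated fraction match, use either density. If only size falls, dilute or accept smaller aggregates. If proportionally more cells die or stay unincorporated, dilute. This shows whether density matters, but not why.

The density effect isn't established for other times, volumes or serum levels, for densities outside 0.17–1.0 million cells/ml, or for other cells, proliferating neurospheres or ganglia in vivo. When all the cells in a well are forced into one aggregate, more cells still give a larger aggregate, provided survival and packing stay similar.

For rotating cultures of these cells, use about 0.3 million cells/ml throughout. If you need larger aggregates and can accept a wider spread of sizes, incubate for up to 48 hours.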